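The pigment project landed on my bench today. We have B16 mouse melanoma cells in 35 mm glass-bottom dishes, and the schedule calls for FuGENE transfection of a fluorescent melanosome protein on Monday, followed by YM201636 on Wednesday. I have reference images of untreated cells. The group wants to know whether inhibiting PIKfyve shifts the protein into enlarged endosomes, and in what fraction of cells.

That fraction will only mean something if each dish gets the dose I write down. What else will be in there on Wednesday? Leftover FuGENE. YM201636 has been seen to come out of solution with various transfection reagents, and pulling the medium off once will leave a film behind. I could undercount responders and mistake uneven delivery for biological variation. I have no grounds to assume that two days makes it safe.

My central job, then, is to **rinse at least three times with complete medium before treating**.

On Monday I will add reagent-only and untransfected dishes to the layout. On Wednesday I will warm 8 mL or more of medium per dish and prepare drug and vehicle in clean tubes of fresh medium. After drawing off the spent medium, I will run 2 mL of drug-free complete medium down the wall, rock, and remove it, then do that twice more. Handling a few dishes at a time should stop the glass drying. All controls get the same rinses. Then the treatment goes on, the timer starts, and the dishes go back to the incubator. My first run will cover several doses and times, since I need conditions that work in rinsed B16 cells.

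How will I know delivery worked? The stock tube cannot tell me what happens in a dish. Vacuoles are not enough either, given that HeLa cells show mild ones after four hours at just 100 nM. I will inspect for new particles against the transfected vehicle dish, both after addition and before acquisition. I will also see whether reagent-only cells vacuolate as strongly as untransfected cells fed from the same tube. If either check fails, I will increase the rinses before touching the dose.

I do not know that FuGENE specifically does this, as the evidence is an informal observation and the rinse count was never optimized. Still, it costs only minutes.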